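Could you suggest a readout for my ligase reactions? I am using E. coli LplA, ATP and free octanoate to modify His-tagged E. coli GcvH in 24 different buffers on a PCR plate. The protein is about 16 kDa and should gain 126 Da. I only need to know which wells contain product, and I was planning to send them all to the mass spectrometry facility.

Your product is octanoyl-GcvH, which runs visibly faster than apo-GcvH on SDS-PAGE, whichever enzyme made it. The tiny mass gain suggests that a gel would be useless, but mass poorly predicts the mobility of this small acidic protein.

Quench a sample from each well in SDS loading buffer, to 1× final, and run 12% SDS gels in preference to 12% native gels. Include a no-enzyme control and a mixture of apo and modified protein, adjusting load and run length until that pair separates. Score the lower GcvH band as product, and confirm one positive by intact mass.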